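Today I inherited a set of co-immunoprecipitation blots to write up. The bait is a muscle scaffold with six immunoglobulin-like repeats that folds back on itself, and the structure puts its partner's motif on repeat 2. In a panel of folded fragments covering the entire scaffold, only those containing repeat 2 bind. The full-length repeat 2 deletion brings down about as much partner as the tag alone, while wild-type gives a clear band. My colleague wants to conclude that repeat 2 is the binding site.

I should accept the ordinary reading and report that binding requires repeat 2.

The folded shape made me pause. When a closed protein has several sites for a motif, deleting one can expose the rest, and recovery may even climb above wild-type. But that takes other sites. The fragment panel covers this whole scaffold in pieces freed from the full-length fold, and nothing binds without repeat 2. My sum of accessible fraction over dissociation constant has just one term. Once it is gone, opening the protein cannot restore binding, so a drop to background is what I should expect.

What remains is routine. I will divide each partner band by its captured bait, confirm that the loss holds in at least three independent experiments, and show the tag-only lane alongside. I will also check that the deletion was captured intact. If we want to state that the motif is necessary in cells, I will ask for a pulldown with the motif deleted. My draft will say that the structure, fragments and deletion agree on repeat 2.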